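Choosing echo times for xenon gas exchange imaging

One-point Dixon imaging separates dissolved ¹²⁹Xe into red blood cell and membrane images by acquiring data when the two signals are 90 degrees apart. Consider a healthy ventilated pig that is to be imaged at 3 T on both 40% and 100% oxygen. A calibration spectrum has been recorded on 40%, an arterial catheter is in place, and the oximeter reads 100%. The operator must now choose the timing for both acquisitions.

The timing depends on the frequency gap between the signals, which must be measured at each oxygen level. Reusing one calibration seems reasonable from human physiology, where the red cell shift rises with saturation and should then plateau. The pig resonance instead descends as oxygenation increases, and arterial saturation does not appear to halt it. Because the membrane resonance remains near 197 ppm, the gap shrinks from about 12 ppm on 40% oxygen to about 10 ppm on 100%.

For planning, estimate the gap in ppm as 11.8 − 0.01 × (PaO₂ − 180), for arterial oxygen pressures of about 180 to 390 mmHg. Multiply by 35.3 to obtain Δf in hertz. Ignoring phase gained during excitation, the required time is 1/(4Δf), which lengthens from roughly 0.6 to 0.7 ms. Unchanged timing would mix the two images.

This estimate is preliminary and applies only to healthy pigs. After about 20 minutes at each setting, measure PaO₂, acquire a spectrum at matched inflation, and set the timing from it. Plot the gap against PaO₂, and return to baseline to check that the change reverses.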